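Whom was the standard recipe written for? Today I read that medium developed for adult mouse pituitary organoids holds back newborn cells, possibly because they already make several of its supplements. Their large advantage appears in a leaner medium.

Similarly, in yeast extracts used to make protein, desalting favours creatine phosphate as fuel over fructose bisphosphate, probably by removing small molecules needed for glycolysis. Crude extract can reverse the order. Both times, a good performer looks poor in conditions that suit its rival.

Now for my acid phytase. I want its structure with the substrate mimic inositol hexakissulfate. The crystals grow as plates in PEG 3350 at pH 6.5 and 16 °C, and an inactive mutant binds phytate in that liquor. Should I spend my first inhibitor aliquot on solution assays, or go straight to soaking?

My liquor is also a recipe written for something else, and anything with different needs may underperform in it. It is my adult medium or desalted extract. Phytate is comfortable there, while the mimic could be the newborn cells. I might get an empty site and discard a good ligand.

The reading can't tell me which way to move, but this inhibitor is known to weaken about a hundredfold between pH 3.0 and 5.5, perhaps because nearby carboxylates must be protonated. And unlike those comparisons, mine needs only one condition that works.

So, assays first. I'll measure IC50 from pH 6.5 down to 3.0 at fixed substrate concentration, then move grown crystals to the most inhibitory pH they tolerate. My starting soak will be 10–25 minutes in 0.6 M glycine pH 3.0, 20% PEG 3350, 20% glycerol and 9 mM inhibitor, with the same buffer and inhibitor in the cryoprotectant.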